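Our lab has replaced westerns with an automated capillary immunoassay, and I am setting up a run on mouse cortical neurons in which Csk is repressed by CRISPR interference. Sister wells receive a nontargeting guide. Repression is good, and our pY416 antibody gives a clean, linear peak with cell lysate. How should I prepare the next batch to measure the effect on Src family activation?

Enrich for surface-associated kinase first. Whatever the detector, unresponsive perinuclear Fyn can swamp a rise at the plasma membrane, where Csk operates. Biotinylate chilled, intact neurons with sulfo-NHS-biotin, quench, and solubilize in Triton with phosphatase inhibitors. Exclude SDS until elution, because the kinases are recovered only through their labeled partners. Run the streptavidin eluate beside its input, divide their pY416 peak areas (eluate/input), and compare that quotient between guides within each preparation. This adapts a lightly tested shRNA and western approach, so pilot it with a no-biotin control.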